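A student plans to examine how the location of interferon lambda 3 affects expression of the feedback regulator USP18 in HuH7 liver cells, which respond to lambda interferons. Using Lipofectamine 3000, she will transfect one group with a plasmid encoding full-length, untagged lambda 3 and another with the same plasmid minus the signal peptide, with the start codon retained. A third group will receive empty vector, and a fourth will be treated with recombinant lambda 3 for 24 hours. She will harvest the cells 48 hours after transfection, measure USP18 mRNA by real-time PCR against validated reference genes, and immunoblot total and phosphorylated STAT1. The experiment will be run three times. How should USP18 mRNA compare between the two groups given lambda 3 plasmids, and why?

The USP18 signal reflects JAK-STAT activation, whatever started it. Lambda 3 starts it by binding the extracellular domains of IFNLR1 and IL-10R2. With its signal peptide, the protein is secreted and can stimulate both transfected cells and their neighbours. Without it, the protein stays in the cytosol, on the wrong side of the membrane.

Could USP18 rise with no active lambda 3 at all? Transfected DNA can provoke endogenous interferon, but HuH7 cells have weak cytosolic DNA sensing, and the empty vector shares that exposure. The background would have to approach saturation to hide the difference, which is unlikely. Dying cells could also release some of the truncated protein, but in a healthy culture that should supply far less active cytokine than two days of continuous secretion.

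The truncated protein may also fold poorly or be degraded, since the cytosol does not favour its disulfide bonds. That is quite plausible, but it cannot reverse the prediction, because even perfectly folded protein there would not reach the receptor's binding site. It only limits the interpretation: a negative result shows that the signal peptide is needed, without proving that intact cytosolic lambda 3 is inactive. A lambda 3 blot of lysates and medium would show whether the protein accumulates, should she want to pursue that claim.

She should expect USP18 mRNA to be clearly higher with the full-length plasmid, with the signal peptide deletion at or near the empty vector level, because only the secreted protein efficiently reaches its receptor. The full-length group should resemble the recombinant control in direction, though not necessarily in size. Total STAT1, itself interferon-induced, should follow the same pattern, while phosphorylated STAT1 may be only modestly raised by harvest because it peaks early.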